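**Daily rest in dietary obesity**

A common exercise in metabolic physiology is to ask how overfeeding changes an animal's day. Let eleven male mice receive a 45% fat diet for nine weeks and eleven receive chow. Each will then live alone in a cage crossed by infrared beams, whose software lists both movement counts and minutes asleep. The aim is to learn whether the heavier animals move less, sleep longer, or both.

The two outcomes need different instruments. Cage software typically calls 40 seconds or more without a beam break sleep, a rule validated in healthy lean mice. In diet-induced obese males, this rule fails to recover the extra one to two hours of daily sleep known from electroencephalography (EEG), even when the counts plainly show less movement. Cutoffs of 20, 30 and 50 seconds fail too. Matching totals from the software are therefore no evidence that the groups sleep equally.

For movement, allow a week of acclimation to single housing, then collect three days of beam breaks in 10-second bins. Sum the counts per two hours, per light and dark phase, and per 24 hours. Expect the obese group's deficit in the dark phase.

For sleep, record EEG together with muscle activity (EMG), which distinguishes sleep from motionless waking. House the chow controls exactly as the obese mice are housed. Present the beam counts as locomotor activity, and decide whether the heavier animals sleep longer from the two groups' EEG/EMG totals.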